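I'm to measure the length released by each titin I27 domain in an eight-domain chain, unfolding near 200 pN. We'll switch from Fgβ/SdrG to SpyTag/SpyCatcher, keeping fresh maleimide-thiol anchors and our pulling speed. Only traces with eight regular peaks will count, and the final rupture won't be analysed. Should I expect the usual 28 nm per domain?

Picking up two molecules might distort the lengths, but requiring eight regular peaks screens that out.

I am also giving up repeated loading of the attachments, and with it any strength gained from exercise. Reversible pulls probably reinforce maleimide anchors by opening their rings through hydrolysis, so a covalent tether, pulled once, may well detach at a lower maximum.

That could only affect my answer by cutting off the peaks I need. Even ring-closed anchors routinely carry I27 through unfolding at 200 pN, and the length released depends on the domain alone. So I expect about 28 nm. I'll make the switch, fit the peaks with the worm-like chain model, and average the increments as usual.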